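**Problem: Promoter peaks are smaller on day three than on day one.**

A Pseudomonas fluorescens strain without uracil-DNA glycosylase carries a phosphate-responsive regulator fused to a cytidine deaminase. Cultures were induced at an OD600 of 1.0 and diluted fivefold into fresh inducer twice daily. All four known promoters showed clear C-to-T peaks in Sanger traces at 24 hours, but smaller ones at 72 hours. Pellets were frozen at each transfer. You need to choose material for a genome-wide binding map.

Use the pellets with the highest editing, probably those from 24 hours, and do not prolong induction. To confirm the choice, amplify the same promoters from the 12-, 36- and 48-hour pellets and compare the most edited base in each. Include weak targets as well as strong ones, and repeat this check whenever the host, enzyme or growth conditions change.

Waiting seems sensible because mutations pass to daughter cells. However, edits can also slow those cells, allowing less edited relatives to take over. One costly change drags down every other edit in its genome, so all four promoters can fade together while the construct remains sound. This mechanism is likely but unproven. Your mild transfers still allow about nine generations between the two readings, enough for a 10% growth handicap to nearly halve the edited odds if no new edits arise.

Sequence three independent cultures from the chosen time at about 100-fold coverage. Map their shared variants after removing those found in the parent, empty-vector and deaminase-only controls.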